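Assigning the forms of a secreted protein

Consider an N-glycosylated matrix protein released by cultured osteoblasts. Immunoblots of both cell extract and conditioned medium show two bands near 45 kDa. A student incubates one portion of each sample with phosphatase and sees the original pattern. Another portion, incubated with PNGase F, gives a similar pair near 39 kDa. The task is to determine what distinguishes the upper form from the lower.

Eliminating modifications one at a time assumes that each can be detected in the presence of the others. For phosphate on a glycoprotein, that assumption can fail. Glycans might mask its effect on migration, or glycans and folding might protect it from a demonstrably active enzyme. Phosphatase must therefore also be tested after deglycosylation.

Prepare four matched aliquots of extract and four of medium, all containing protease inhibitors and lacking phosphatase inhibitors. Denature them and sequester the SDS with nonionic detergent. Within each set, incubate two aliquots with PNGase F. Then add phosphatase to one digested and one undigested aliquot, supplying cofactors throughout. Resolve them in adjacent lanes.

The two deglycosylated lanes decide the matter. If only the one given phosphatase shows a single band, phosphorylation probably caused the separation. Conserved total signal and a doublet that persists with inactivated phosphatase help exclude degradation. A pair surviving complete digestion favors other explanations without excluding resistant phosphate.

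This behavior is sparsely documented, and an assignment is best confirmed by mass spectrometry or site mutants.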